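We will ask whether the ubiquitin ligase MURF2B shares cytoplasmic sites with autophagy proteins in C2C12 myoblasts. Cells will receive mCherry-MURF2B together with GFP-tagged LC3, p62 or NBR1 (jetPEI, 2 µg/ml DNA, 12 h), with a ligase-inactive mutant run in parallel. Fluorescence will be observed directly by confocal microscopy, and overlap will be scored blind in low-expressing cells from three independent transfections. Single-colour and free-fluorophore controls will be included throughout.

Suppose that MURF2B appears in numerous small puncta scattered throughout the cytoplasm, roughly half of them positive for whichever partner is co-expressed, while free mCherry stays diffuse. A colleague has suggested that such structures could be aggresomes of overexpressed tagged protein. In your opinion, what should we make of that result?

Your images report where tagged protein is concentrated, to within a few hundred nanometres, so the useful question is what else would produce this particular pattern. An aggresome forms when dynein carries misfolded protein along microtubules to the centrosome. It is typically one large body beside the nucleus, often indenting it and caged in vimentin. If that were the explanation, you would see one dominant juxtanuclear mass per cell. Numerous small puncta throughout the cytoplasm do not fit.

A fairer version of your colleague's worry is small, dispersed aggregates, which p62, NBR1 and LC3 can also recognize. Diffuse free mCherry shows that the tag alone doesn't cluster, although it cannot prove that the fusion folds properly. To explain your result, however, aggregation would have to be extensive even in the dimmest cells after a short transfection. Selecting low expressers works against that, and small scattered puncta are the normal appearance of these autophagy proteins. I consider it the less likely reading, and would revisit it if puncta appeared only as expression rose.

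The overlap could also be optical or accidental. Your single-colour controls address bleed-through, and puncta occupying a few percent of a confocal section would coincide by chance far less often than half the time. Rotating one channel within a cytoplasmic region will give you that baseline from the existing images.

I would take the result as good evidence that tagged MURF2B shares a substantial subset of its cytoplasmic sites with LC3, p62 and NBR1, and I would not call the structures aggresomes. The inactive mutant will show whether that localization needs ligase activity. Describe it as partial colocalization with autophagy proteins, leaving direct binding, and whether MURF2B is a regulator or cargo there, as separate questions.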